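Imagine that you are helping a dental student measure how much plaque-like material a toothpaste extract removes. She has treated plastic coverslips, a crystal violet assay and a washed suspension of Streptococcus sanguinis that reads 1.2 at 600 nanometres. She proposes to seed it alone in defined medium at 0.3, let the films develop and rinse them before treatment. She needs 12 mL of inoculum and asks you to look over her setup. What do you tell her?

Tell her to go ahead. Starting that densely can backfire when Porphyromonas gingivalis grows by itself on bare plastic for several days. The evidence there is informal, but we would begin at 0.01. Now look at her organism. It is S. sanguinis, which forms biofilms from 0.3 in defined medium, so she has no reason to borrow that adjustment. Multiply 0.3 by 12 and divide by 1.2. She needs 3 mL of suspension and 9 mL of medium, and can then grow, rinse and stain as planned.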